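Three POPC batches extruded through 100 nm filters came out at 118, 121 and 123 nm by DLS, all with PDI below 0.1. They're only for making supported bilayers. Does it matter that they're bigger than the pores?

No, those are normal sizes for POPC through 100 nm filters, and all three batches are fine to use. Vesicles deform as they squeeze through the pores, and DLS weights its average towards the larger ones.

For bilayers on glass or silica, start with 0.1 to 0.5 mg/mL lipid in buffer containing 150 mM NaCl, incubate for about 30 minutes at room temperature, and rinse well without letting the surface meet air. Cleanliness matters much more than the extra 20 nm, so treat the substrate with plasma or UV-ozone just before use. If the vesicles stick without rupturing, or you're using mica, add 2 mM calcium chloride in a phosphate-free buffer.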